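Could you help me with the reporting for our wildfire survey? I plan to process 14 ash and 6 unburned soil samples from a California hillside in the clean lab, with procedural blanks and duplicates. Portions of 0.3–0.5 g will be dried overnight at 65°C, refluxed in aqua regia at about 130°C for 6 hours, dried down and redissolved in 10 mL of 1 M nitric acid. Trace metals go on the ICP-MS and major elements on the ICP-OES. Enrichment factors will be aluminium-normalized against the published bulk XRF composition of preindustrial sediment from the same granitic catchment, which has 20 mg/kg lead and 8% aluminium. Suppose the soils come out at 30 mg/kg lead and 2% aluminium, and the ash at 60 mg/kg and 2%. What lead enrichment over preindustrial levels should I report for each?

My reference has 2.5 mg/kg lead per percent aluminium, so the arithmetic gives enrichment factors of 6 for soil and 12 for ash. But am I comparing the same aluminium? XRF measures all of it, whereas aqua regia leaves feldspars largely undissolved, even after six hours. Lead on surfaces and in ash dissolves much more readily, so the losses don't cancel, and blanks and duplicates won't reveal this.

Soil with 2% aluminium in a catchment whose sediment has 8% looks very much like roughly 25% recovery. That alone would inflate enrichment fourfold. Using 8% gives about 1.5 for soil, or somewhat more if feldspar also retains lead. The equivalent ash value is 3, but burned vegetation can really dilute aluminium, so I can't assume the same correction. Iron usually extracts better, but switching to it would still compare a partial digest with a total.

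I wouldn't report 6 and 12 as enrichment over preindustrial levels. Soil is probably nearer 1.5 to 2, and ash remains undetermined. I'd measure total lead and aluminium by XRF or a complete HF digestion, with a certified reference material, or put the preindustrial sediment through the same aqua regia procedure. Meanwhile, I'd report aqua-regia-extractable concentrations, noting that ash has twice the soil's lead-to-aluminium ratio.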